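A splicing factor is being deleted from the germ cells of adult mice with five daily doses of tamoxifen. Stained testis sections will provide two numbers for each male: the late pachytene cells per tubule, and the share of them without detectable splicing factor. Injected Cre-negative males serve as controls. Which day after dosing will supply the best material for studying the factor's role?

Let each tubule hold D depleted cells, U deleted cells retaining protein, and E escapers. The negative fraction is f = D/(D + U + E).

Protein decay needs no division, so U can become D within days, raising f. If depleted cells then die unreplaced, D shrinks while E persists. Thus f peaks early, and further waiting selects escapers.

Therefore, measure f and the total count N on days 0, 2, 4, 6 and 8 after dosing. Usable yield is N × f. Collect as soon as most cells are negative while N remains near control values.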